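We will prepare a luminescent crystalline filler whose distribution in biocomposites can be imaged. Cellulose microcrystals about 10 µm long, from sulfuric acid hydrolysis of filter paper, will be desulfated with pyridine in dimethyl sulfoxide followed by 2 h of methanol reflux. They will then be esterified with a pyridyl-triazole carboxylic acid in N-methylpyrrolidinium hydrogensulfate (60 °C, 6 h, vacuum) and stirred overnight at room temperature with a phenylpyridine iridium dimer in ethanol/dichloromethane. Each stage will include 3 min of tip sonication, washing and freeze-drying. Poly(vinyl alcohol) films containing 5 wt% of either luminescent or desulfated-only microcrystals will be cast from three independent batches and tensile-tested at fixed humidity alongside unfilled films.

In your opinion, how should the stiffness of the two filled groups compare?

Let's follow one microcrystal from the filter paper into the film. Acid hydrolysis removes much of the accessible, disordered cellulose and leaves tightly packed cellulose I. Desulfation takes charged groups off its surface, and neither pyridine in DMSO nor refluxing methanol dissolves the core. Both fillers share that history.

Next comes the ionic liquid, where we should ask whether the crystal could swell, dissolve or hydrolyse. Ionic liquids that dissolve cellulose rely on strong hydrogen-bond acceptors such as acetate or chloride. Hydrogensulfate is a poor acceptor, and at 60 °C, with vacuum removing water, we expect surface esterification and perhaps a little chain cleavage. To change the film modulus much, we would need to lose a large part of the crystalline core or substantially shorten the particles. These conditions are unlikely to do either, and room-temperature iridium coordination is milder still.

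What gets left behind? Washing loses soluble fragments and some fines, while the extra sonication and freeze-drying may break or build aggregates. However, both fillers have already been sonicated and dried, and we weigh out recovered material, so losses mainly cost us yield. The label takes up some of that weight, but even if it were a tenth, we would only go from 5% to 4.5% cellulose in the film.

Finally, our particle meets the poly(vinyl alcohol). The label covers some hydroxyls and could weaken adhesion, but sparse grafting leaves many available. We also measure stiffness at small strain, before much debonding occurs, so a modest interface change is more likely to affect strength or elongation.

We should therefore expect the two filled groups to have about the same stiffness, probably within batch scatter, with both modestly stiffer than unfilled films. The labelled particles should retain the crystalline core that provides the reinforcement.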